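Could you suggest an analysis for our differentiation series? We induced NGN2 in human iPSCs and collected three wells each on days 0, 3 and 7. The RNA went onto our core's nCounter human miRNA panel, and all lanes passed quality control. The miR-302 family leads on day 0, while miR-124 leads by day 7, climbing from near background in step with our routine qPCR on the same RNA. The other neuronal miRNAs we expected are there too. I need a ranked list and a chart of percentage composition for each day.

The usual approach is to divide each normalized count by the sample total, and its weakness is that an abundant miRNA missed by the panel inflates every other share. This can happen in induced neurons with the human v1 kit, which may leave miR-124 at background even when qPCR indicates that it dominates. The evidence for that gap is limited, but where it appears, you estimate the missing counts from qPCR ratios to miRNAs measured well on both platforms.

In your samples, miR-124 reaches the top of the table and follows your qPCR. The panel is tracking it, so go ahead with the measured counts.

1. Normalize the lanes to the positive controls.

2. Set a background threshold from the negative controls, such as their mean plus two standard deviations. Apply the same rule to every lane, and mark readings below it as undetected.

3. For each well, sum the endogenous miRNA counts above background. Leave control probes and housekeeping mRNAs out of this total.

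4. Calculate each percentage as 100 × miRNA count / total for that well.

5. Average the three wells for each day, rank the miRNAs by mean percentage, and report the variation between wells.

6. Draw one stacked bar per day, showing the leading species separately and pooling the remainder. Keep the colors consistent so that readers can follow the shift from miR-302 to miR-124.

In the legend, give the kit version and describe the values as shares of detected miRNA counts, since probes do not all respond equally. Bear in mind that a falling share need not mean fewer copies per cell, because the rise of miR-124 enlarges the total. Your existing qPCR can sit beside the chart as confirmation, and no entry in the table needs replacing.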